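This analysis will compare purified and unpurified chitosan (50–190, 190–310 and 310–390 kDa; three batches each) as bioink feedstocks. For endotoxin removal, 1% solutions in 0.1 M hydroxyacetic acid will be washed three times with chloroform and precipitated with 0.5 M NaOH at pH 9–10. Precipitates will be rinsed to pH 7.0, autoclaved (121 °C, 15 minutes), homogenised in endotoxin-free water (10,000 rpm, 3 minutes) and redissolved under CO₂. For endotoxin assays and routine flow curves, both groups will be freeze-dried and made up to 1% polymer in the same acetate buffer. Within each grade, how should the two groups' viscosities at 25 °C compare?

At equal concentration in the same buffer, viscosity mainly reflects chain length, so the question is whether any step cuts or selects chains. Protonated chitosan stays in the aqueous phase during chloroform washing, and interfacial losses mostly reduce yield. At pH 9–10 it precipitates almost completely, under conditions too mild for appreciable deacetylation. Rinsing removes salts and short oligomers, which contribute little viscosity.

Autoclaving is the most plausible source of chain scission. In entangled solutions, a 10% fall in molecular weight could lower viscosity by roughly a quarter. However, glycosidic hydrolysis is chiefly acid-catalysed, and the polymer is heated briefly as a neutral, rinsed solid, so cleavage should be slight. Homogenisation then breaks up particles without stretching dissolved chains, and carbonic acid is introduced only after heating.

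Freeze-drying removes the CO₂ but would leave glycolate in any control dried from hydroxyacetic acid. Making both groups up to 1% actual polymer in a common buffer largely removes that difference, as well as the effect of yield losses.

Within each grade, purified and unpurified chitosan should therefore have similar viscosities and flow curves at 25 °C. Any decrease should be modest and most visible at 310–390 kDa, with viscosity still rising from the lowest grade to the highest.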